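A gel assay for the protease SPRTN is meant to show which DNAs activate it. I read that short blunt duplexes make it trim just the tip of histone H1. The trimmed protein can run with the intact one, so a real activator looks idle. Any altered molecule that lands where the original is expected gets counted as the original.

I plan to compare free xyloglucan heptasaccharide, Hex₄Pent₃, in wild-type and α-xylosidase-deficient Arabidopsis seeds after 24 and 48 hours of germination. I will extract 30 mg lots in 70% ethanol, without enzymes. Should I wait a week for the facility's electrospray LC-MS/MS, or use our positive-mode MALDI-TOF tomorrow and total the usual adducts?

Totalling adducts assigns identity by position alone, as that gel does. My merged band would be m/z 1101: exchanging sodium for potassium adds 15.974 Da to the 1085 ion, gaining oxygen adds 15.995, and our instrument cannot separate them. I could overstate the unmodified sugar and miss a major product.

Free xyloglucan oligosaccharides in these germinating mutant seeds can be substantially oxidized, so I cannot assume potassium. I will wait for LC-MS/MS and request high-resolution negative mode, where deprotonated ions carry no metal. I will search for both 1061.341 and 1077.336, then fragment the heavier. A cross-ring loss of 136 Da instead of 120 would put the oxygen on the reducing-end residue. Each form will get its own integration.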